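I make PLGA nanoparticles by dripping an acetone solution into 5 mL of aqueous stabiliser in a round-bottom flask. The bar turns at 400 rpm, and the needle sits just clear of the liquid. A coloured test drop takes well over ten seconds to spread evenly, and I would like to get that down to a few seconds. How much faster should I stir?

Try raising the needle before settling on a speed. Letting drops fall a few centimetres can make mixing around five to eight times faster, whereas doubling the rpm gives around three to five times. With sluggish stirring the gain may disappear, so vary both together. Clamp the tip 0, 1.75 and 3.5 cm above the liquid, and run each position at 200, 400 and 800 rpm. Film four coloured drops separately per condition, trusting only differences larger than their scatter. Those ratios rest on one geometry, so let your own timings decide, then confirm particle size and yield.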